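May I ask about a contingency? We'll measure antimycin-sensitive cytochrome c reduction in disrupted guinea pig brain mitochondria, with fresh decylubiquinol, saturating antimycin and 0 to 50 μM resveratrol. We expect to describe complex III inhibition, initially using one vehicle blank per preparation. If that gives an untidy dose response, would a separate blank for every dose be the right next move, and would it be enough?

Incomplete blockade is the usual suspect with untidy blanks, but your antimycin is saturating.

Consider instead that you are varying something that can pass electrons, while relying on a stopped enzyme to reveal the background. A rival reaction may speed up when the enzyme leaves their shared substrates unused. Matching the dose doesn't match that competition.

With separate blanks, high resveratrol may give you a handsome decline simply because the antimycin rate grows beneath a constant total, probably through nonspecific transfer. You could take the tidier curve as proof of inhibition.

So measure those blanks from the outset, and treat them as results. Put total rate, antimycin rate and the difference on one graph against dose, without normalising them separately. Work out how much of each loss comes from the total falling and how much from the blank rising. Where the blank explains it, say that inhibition has not been established, and make oxygen consumption your next experiment.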